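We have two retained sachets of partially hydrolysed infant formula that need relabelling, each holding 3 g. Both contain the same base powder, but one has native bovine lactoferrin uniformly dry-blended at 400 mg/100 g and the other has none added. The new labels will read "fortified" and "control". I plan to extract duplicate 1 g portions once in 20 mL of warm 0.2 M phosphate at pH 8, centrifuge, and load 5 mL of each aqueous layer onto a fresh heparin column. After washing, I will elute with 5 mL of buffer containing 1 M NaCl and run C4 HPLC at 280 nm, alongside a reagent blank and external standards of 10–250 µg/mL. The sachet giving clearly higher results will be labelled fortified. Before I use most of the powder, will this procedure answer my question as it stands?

Your fortified powder contains 4 mg of lactoferrin per gram, so complete extraction would give about 200 µg/mL. Loading and eluting equal volumes leaves that unchanged, near the top of your standards. Even 10% recovery would give about 20 µg/mL, twice your lowest standard, so losses from extracting only once are tolerable. Uniform blending also means that a 1 g portion should represent its sachet.

The hydrolysis would matter if the lactoferrin had gone through it, but yours was added as native protein to the dry base. Warm buffer at pH 8 would suit any surviving protease, though those enzymes are normally inactivated by heat before drying. Nor should the warmth itself unfold lactoferrin, provided you mean around 40 °C.

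Could the phosphate keep it off the column? At 0.2 M and pH 8, it carries nearly 0.4 M of sodium or potassium, enough to weaken the electrostatic attraction to heparin. However, lactoferrin has a strongly basic N-terminal region and binds unusually tightly, remaining positively charged at this pH. The salt should mainly discourage weaker binders and help free lactoferrin from acidic milk proteins, while 1 M NaCl is enough to release it. Some breakthrough would lower the peak, but you would have to lose about 95% to fall below your standards.

A misleading peak in the control is also a small risk. The base may contribute a little natural lactoferrin or some heparin-binding peptides that absorb at 280 nm, but washing and C4 separation should remove most interference. Whatever remains comes equally from both sachets, so it cannot reverse their order. Fresh columns prevent carryover during cleanup, and your blank covers the reagents.

Yes, the procedure should answer your question as it stands, and I am confident enough to spend the powder on it. You need only a clear ranking, and you will still have 1 g of each left. Go ahead, and label as fortified the sachet whose duplicates both show the much larger peak at the lactoferrin retention time.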